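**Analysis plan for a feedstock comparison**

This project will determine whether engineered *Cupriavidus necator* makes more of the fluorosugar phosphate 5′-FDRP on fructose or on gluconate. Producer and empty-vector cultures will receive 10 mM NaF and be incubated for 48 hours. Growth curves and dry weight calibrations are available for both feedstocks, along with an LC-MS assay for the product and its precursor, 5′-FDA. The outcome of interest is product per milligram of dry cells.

A quick comparison of cell extracts could select the feedstock on which cells retain more product, even if they make less. In *Pseudomonas putida* given fluoride, 5′-FDRP lies predominantly in the medium despite being charged, and apparently healthy growth can conceal damaged membranes. Whether it leaves by leakage or export is unsettled. Because this knowledge rests on a single species, we will measure the distribution on each feedstock.

**Sampling.** Our first priority is to quantify product in the supernatant, against matrix-matched standards spanning submicromolar concentrations. We will collect medium, wash, and pellet before dosing and near 2, 24, and 48 hours. We will locate 5′-FDA independently, without inferring its position from that of the product.

**Recovery.** Replicate pellets will receive a known spike before extraction. The spiked result minus the unspiked result, divided by the spike, will give recovery. This correction and the saved wash will keep handling losses from inflating the extracellular share.

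**Primary outcome.** Amounts in medium (M), wash (W), and pellet (P) will each equal concentration multiplied by volume and divided by recovery, referred to an equal volume of culture. Feedstocks will be compared on M + W + P per milligram of dry cells.

**Distribution.** We will report M/(M + W + P). For pellets below the quantification limit, the limit will stand in for P, and the share will be labeled a lower bound.

**Membrane integrity.** Near 24 hours, both strains will be stained with propidium iodide on each feedstock, under NaF, equimolar NaCl, and no added salt. Signals will be normalized to cell density. Elevation under NaF alone will point to fluoride rather than salinity or the pathway.

**Interpretation.** We will calculate the same share for a cytoplasmic marker. Comparable values will suggest lysis. A much greater value for the product will be reported as compatible with export, small-molecule leakage, or intracellular breakdown.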